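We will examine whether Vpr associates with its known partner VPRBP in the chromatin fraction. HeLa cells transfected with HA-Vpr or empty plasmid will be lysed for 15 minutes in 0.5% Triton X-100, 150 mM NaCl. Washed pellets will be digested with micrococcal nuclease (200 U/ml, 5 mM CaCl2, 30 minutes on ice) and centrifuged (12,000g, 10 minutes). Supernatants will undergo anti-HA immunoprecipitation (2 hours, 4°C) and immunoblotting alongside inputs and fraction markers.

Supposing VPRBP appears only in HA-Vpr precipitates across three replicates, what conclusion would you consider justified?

Your empty-plasmid control accounts for VPRBP sticking to the beads or antibody, provided both extracts offer similar amounts of it. They might not, because Vpr causes G2 arrest and could change how much VPRBP sits in the pellet. To turn an absent band into a clear one through background alone, though, that difference would have to be large, and your inputs would show it. Specific recovery of an established binding partner is much more likely.

The control also doesn't cancel bridging by chromatin, since only the HA-Vpr precipitate would pull down Vpr-bound fragments. Micrococcal nuclease works slowly on ice, so some oligonucleosomes may survive. However, Vpr binds VPRBP without needing DNA, and bridging would have to explain essentially the whole signal to overturn an association. It limits claims of direct contact from this experiment, which you aren't proposing to make.

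Finally, soluble complex could be carried into the pellet. Triton extraction at 150 mM salt followed by washing should remove most of it, and your fraction markers will reveal substantial carryover.

With comparable inputs and clean markers, you would be justified in concluding that HA-Vpr specifically associates with VPRBP in the nuclease-solubilised chromatin fraction of HeLa cells. That is consistent with a complex residing on chromatin, although it doesn't establish which partner recruits the other, whether either contacts DNA, or what remains in the final insoluble pellet.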